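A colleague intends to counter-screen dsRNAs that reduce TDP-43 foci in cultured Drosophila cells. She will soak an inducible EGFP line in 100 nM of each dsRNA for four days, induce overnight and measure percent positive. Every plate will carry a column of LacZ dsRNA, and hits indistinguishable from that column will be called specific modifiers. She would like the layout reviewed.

Keeping hits that resemble LacZ is the standard filter, but it assumes LacZ does nothing. In this type of assay the control can lower EGFP, allowing equally suppressive hits to be called specific.

Unless she has validation for these conditions, she should add untreated wells, buffer wells and a second, unrelated dsRNA with no predicted 19-nucleotide matches to fly transcripts. Both dsRNAs need identical preparation and dosing, and all wells need the same plate and induction. She should record cell intensity as well as percent positive across three independent runs.

LacZ can stay if both dsRNAs track untreated cells well within her tolerance. A shared decline calls for trying less dsRNA while keeping a dose-matched reference, with a handling review if buffer also declines. A decline in LacZ alone calls for replacement, which others have used without directly demonstrating that it removes the bias. In that case she should adopt the second dsRNA and reassess retained hits against it for both EGFP and foci.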